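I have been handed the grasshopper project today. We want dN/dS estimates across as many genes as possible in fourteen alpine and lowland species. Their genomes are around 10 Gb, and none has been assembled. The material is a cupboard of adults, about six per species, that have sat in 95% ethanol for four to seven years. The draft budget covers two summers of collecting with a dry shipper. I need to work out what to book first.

Before booking any travel, I should try sequencing RNA from that cupboard. Dehydration probably slows RNA decay, and an assembler only needs overlapping pieces. Spiders stored this way can give roughly 90% BUSCO recovery and thousands of shared single-copy genes. That is unproven for grasshoppers, so I will pilot a few, including the oldest. Shotgun DNA would spend most of our money on noncoding sequence.

I will set vouchers aside, blot each test animal dry, and powder it whole over liquid nitrogen. The base extraction uses 900 µl of TRIzol and 8 µl of glycogen, which I must scale up for these bodies. I will choose extracts by their full Bioanalyzer Pico profiles, since the natural 28S break can distort integrity scores.

Next come low-input cDNA amplification, Nextera XT libraries, selection at 500–700 bp, and 250 bp paired reads. After Trinity assembly and removal of food and microbial transcripts, I will count complete and fragmented BUSCOs separately. Only species that keep failing go on the collecting list.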